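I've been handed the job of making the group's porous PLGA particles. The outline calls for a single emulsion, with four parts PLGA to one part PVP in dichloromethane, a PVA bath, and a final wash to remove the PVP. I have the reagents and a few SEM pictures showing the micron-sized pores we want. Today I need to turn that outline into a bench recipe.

Ordinarily I'd keep dichloromethane under its solubility limit, about 1–1.5% v/v, to harden the droplets quickly, but that can leave me with only a third to half of the oil needed. Pores stay submicron at 1%. The micron-sized ones form just past saturation, at 2–2.5%, and dwindle again from 3%. I'll therefore write down 2 mL of oil per 100 mL of bath, scaled to my vessel. Those limits are only lightly established, so I'll also run 1.5%, 2.5% and 3% and let SEM settle the recipe.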